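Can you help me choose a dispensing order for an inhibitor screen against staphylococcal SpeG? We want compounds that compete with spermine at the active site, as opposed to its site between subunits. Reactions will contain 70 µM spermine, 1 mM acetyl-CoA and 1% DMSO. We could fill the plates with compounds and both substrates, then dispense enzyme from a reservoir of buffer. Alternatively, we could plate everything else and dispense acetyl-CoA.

Those orders give the same final mixture, but they differ in whether the target has already met a substrate that also regulates it. When regulation involves rebuilding part of a protein, the effect may take longer than the assay allows. Two wells with identical contents can then hold enzymes with very different properties.

For primed SpeG, 70 µM spermine is close to half-saturation, which suits a search for competitors. Enzyme from a polyamine-free reservoir can have a millimolar midpoint and far lower turnover, probably because spermine has not yet organised its loop and subunits. You would be screening at the foot of a sigmoidal curve, where weak control signals could hide real inhibitors. Compounds that merely hinder activation might also pass for active-site hits.

Take your second option, and include spermine in the upstream dilutions too. Prepare 100 µg/mL enzyme in 4 mM spermine and a 40× stock in 0.4 mM, aiming initially for 1 nM monomer in the reaction. That stock supplies 10 µM of your final 70 µM. Pre-incubate the bulk enzyme at 140 µM total spermine until further waiting leaves the rate unchanged, then plate it with the compounds. Start with an equal volume of 2 mM acetyl-CoA, reducing enzyme or time so that uninhibited wells use only about 7 µM spermine.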